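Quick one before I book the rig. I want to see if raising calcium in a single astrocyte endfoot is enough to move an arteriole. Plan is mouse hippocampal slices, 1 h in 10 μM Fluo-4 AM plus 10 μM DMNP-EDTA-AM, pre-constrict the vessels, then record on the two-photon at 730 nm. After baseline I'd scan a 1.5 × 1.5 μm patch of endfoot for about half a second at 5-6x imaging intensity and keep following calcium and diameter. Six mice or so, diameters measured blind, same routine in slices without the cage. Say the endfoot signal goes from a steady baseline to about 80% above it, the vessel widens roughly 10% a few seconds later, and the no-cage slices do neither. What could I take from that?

The no-cage slices receive the same light, so they account for heating, photodamage and direct optical effects on the vessel. What they cannot reproduce is photolysis during ordinary imaging. Because 730 nm serves both purposes, caged slices could be releasing calcium throughout the baseline, and that error would not cancel between groups.

Its size follows from the exposure. Two-photon excitation scales with intensity squared, so the flash is 25 to 36 times more effective per unit dwell time. It also concentrates the beam on a patch that would occupy roughly a thousandth of a 50 μm imaging field. The local release rate is therefore, as a rough estimate, thousands of times higher or more during the flash. Pumps and unphotolysed cage should absorb the slow background release. To change the interpretation, that release would have to disturb calcium or tone appreciably, and the steady baseline argues against this. A small constant offset could alter the exact 80% figure, but would not explain an abrupt rise timed to the flash.

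The other difference is that the AM cage can enter neighbouring cells, so the flash might release calcium outside the endfoot. Excitation is confined to roughly a few micrometres axially, however, and bulk loading favours astrocytes. Calcium released in the adjacent smooth muscle would also tend to constrict the vessel. With the patch placed clear of the wall, this is an unlikely explanation for the widening.

The result would support the intended reading: raising calcium in a single endfoot is sufficient to trigger roughly 10% dilation of a pre-constricted arteriole under these slice conditions. It would not show that the calcium stays within that endfoot, or that this route is necessary for dilation during neuronal activity. The plan is sound enough to book the rig.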